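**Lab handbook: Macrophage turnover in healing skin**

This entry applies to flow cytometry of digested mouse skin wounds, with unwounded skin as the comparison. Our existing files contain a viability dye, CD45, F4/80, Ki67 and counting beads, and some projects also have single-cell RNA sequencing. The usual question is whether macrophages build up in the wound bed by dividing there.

F4/80 is shared by macrophages and several other myeloid cells, including monocyte-derived dendritic cells. A small, rapidly cycling population can therefore raise Ki67 across the gate while macrophages accumulate by recruitment.

1. **Separate the populations first.** Exclude eosinophils and monocytes, then identify macrophages by CD64 and MerTK together. Among the remainder, identify dendritic cells by CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. MHCII alone will not work because macrophages can express it. Everything below depends on this split.

2. **Consult any sequencing data.** Overlay Adgre1, which encodes F4/80, with Mki67, Top2a and Birc5. Compare monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). This locates cycling independently of the antibody panel.

3. **Record counts and cycling for each subset.** Do this per wound and per matched piece of control skin, because the population that grows may differ from the one that divides.

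4. **Apportion the signal.** The pooled fraction is P = Σ(w × p), with w the subset's share of the gate and p its cycling fraction. Each contributes w × p / P. If, hypothetically, 25% are dendritic cells cycling at 30% and 75% are macrophages cycling at 2%, P is 9%, and dendritic cells supply about 83% of it.

5. **Confirm the assignment.** Back-gate cycling events onto the identity markers and run a two-hour EdU pulse, which measures DNA synthesis directly. Claim macrophage proliferation only if labelling rises once dendritic cells are removed.

6. **Label older files "F4/80+ myeloid cells".** This applies to both counts and Ki67, because that panel cannot establish why macrophages expand.

The evidence for dendritic cells dominating comes from transcripts in cold-exposed brown fat at one time point, without flow confirmation. Macrophages do divide in other settings, so let these steps decide the matter for skin.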